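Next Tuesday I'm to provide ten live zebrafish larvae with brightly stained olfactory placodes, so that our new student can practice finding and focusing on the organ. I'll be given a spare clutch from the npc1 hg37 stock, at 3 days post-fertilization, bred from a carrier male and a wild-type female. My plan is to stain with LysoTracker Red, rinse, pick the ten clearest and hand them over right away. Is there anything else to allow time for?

The combination of npc1, day 3 and LysoTracker makes me think of the 2-hour washout. That belongs to sorting homozygotes out of a cross between two carriers. Freshly stained mutants are barely brighter than their siblings, and the wait leaves mutant placodes bright while the others fade.

But the mother of this clutch is wild type. The larvae will be wild types and carriers, with no homozygotes to find, and I'm choosing them simply for being easy to see. Whether mutants hold dye longer or load more of it has no bearing on this dish. Fresh staining gives the student the signal she needs, so my original plan is right.

Here is the order of work:

1. I'll keep the clutch at 28.5°C until Tuesday, then rinse the larvae twice in fresh egg water.
2. I'll dilute LysoTracker Red 1:1000 in egg water, which means 5 µl in a final 5 ml, and stain for 1 hour in the dark. During that hour I can set out the slides and switch on the microscope.
3. I'll rinse three times in fresh egg water to clear the dye from the bath.
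4. I'll go directly to anesthesia in 0.16 mg/ml tricaine and mount the larvae in 3% methylcellulose, with the fronts of their heads in view.
5. Under the fluorescence stereomicroscope, I'll choose the ten whose placodes are clearest and best positioned.

That comes to an hour of staining and perhaps half an hour of handling. I'll start at one o'clock, ask the student to come at half past two, and give her the ten larvae as soon as they are mounted.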